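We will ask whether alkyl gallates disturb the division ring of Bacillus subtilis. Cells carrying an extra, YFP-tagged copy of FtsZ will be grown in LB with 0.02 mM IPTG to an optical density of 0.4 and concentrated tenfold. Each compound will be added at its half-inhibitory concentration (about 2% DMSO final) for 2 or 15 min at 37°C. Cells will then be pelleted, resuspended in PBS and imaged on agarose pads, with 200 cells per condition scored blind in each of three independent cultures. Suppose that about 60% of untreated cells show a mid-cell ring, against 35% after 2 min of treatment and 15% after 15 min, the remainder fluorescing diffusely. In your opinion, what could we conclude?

If this experiment misled me despite healthy-looking controls, where would the error have entered? I first think of DMSO, since untreated cells may lack it. It would have to remove three quarters of the rings within 15 minutes, yet B. subtilis grows and divides in about 2% DMSO. I would match the solvent, but I don't expect it to explain this.

Next I consider handling. Cells at an optical density of 4 can run short of oxygen, and pelleting into PBS adds stress. However, if untreated cells go through the same incubations and retain 60% rings, handling alone cannot account for a fall to 15%.

What those controls cannot see is the step between adding compound and losing the ring. Alkyl gallates are amphiphiles that can enter membranes and impair respiration or cause leakage. FtsA, which helps tether FtsZ, depends on membrane potential for proper localisation, so depolarisation can weaken rings within minutes without anything binding FtsZ. At growth-inhibiting concentrations, that is quite plausible. It would leave the ring loss real, but make a claim of direct targeting wrong.

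I would therefore conclude that the compounds rapidly disturb the division ring, which answers the question posed, while leaving the mechanism open. Before naming FtsZ as the target, I would measure membrane potential and propidium iodide entry at the same doses, cell density and times, with CCCP as a comparator. Ring loss in cells that remain polarised would support a more direct action on the division machinery.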